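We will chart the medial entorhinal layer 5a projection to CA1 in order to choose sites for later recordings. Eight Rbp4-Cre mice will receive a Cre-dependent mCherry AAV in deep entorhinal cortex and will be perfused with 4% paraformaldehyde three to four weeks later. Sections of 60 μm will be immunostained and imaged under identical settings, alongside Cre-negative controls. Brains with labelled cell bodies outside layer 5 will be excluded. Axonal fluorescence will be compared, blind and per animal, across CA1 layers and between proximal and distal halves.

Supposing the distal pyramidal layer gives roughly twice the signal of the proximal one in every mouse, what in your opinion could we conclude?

Cytoplasmic mCherry fills the axons of Cre-expressing cells, so fluorescence in a region reflects roughly how much labelled axon it contains, including both shafts and boutons. The Cre-negative controls establish background and leak, the exclusion rule restricts the source to layer 5, and comparing halves within each mouse cancels differences in injection strength.

Because shafts are labelled too, could the distal excess be fibres on their way elsewhere? That would require a substantial tract running through the pyramidal layer itself. Entorhinal fibres travel mainly in the alveus and stratum lacunosum-moleculare, which your laminar analysis measures separately. Thin branches among the pyramidal cell bodies are much more likely to be local arbors, and cortical axons typically make synapses along their length. Passing fibres are therefore unlikely to produce this difference or to misdirect your electrodes.

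You could conclude that the labelled layer 5a projection is consistently biased towards distal CA1, near the subiculum, with roughly twice the axonal signal in the pyramidal layer there. Agreement in direction across all eight mice would be convincing, giving a two-sided sign test probability of about 0.008. Make the distal pyramidal layer your first recording site and use proximal CA1 as the comparison. Those recordings will then tell you which cells receive the input and how strong it is.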